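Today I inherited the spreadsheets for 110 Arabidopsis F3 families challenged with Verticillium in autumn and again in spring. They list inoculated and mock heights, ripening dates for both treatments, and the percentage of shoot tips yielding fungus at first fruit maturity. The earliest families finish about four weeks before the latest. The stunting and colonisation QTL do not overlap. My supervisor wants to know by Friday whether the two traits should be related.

First I must correlate each trait with development time and multiply the two coefficients, because that path can connect traits whose QTL are separate. For D, I will use days to maturity in the mocks, as infection hurries slow families along more than fast ones. H will be mean inoculated height over mean mock height, and C the percentage of colonised tips.

In this system, slow families can lose more height while admitting less fungus to the shoot. If r(H,D) and r(C,D) are both near −0.55, I should predict r(H,C) near +0.3. That would be a loose tendency for the best-looking families to be the most colonised, which I would miss entirely by answering from the map.

Next I will see what is left, using [r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)] and bootstrapping families. A remainder near zero would fit a developmental explanation without proving it. Autumn and spring stay separate, since stunting ranks can flip with season. The evidence for the direction is narrow, so Friday's answer must rest on our own coefficients.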